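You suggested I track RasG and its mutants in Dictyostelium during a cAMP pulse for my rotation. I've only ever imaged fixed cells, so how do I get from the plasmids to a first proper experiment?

Start by getting wild-type RasG tracking well in resting cells, then add cAMP, then the mutants. Allow about a month.

1. Sequence the plasmids. The tag must be N-terminal because the C-terminus anchors RasG in the membrane. I'd use HaloTag, since GFP bleaches quickly.
2. Electroporate AX2 or your lab's strain, and select the next day with 10 µg/mL G418 or 50 µg/mL hygromycin, as appropriate. Expect colonies in one to two weeks and freeze stocks early. Use inducible expression for G12T if possible, because active RasG impairs development.
3. Make the cells responsive. Wash into development buffer at 2 × 10⁷ cells/mL, shake for an hour at 22 °C, then pulse with 50 to 100 nM cAMP every six minutes for four hours.
4. Label during the last 30 minutes. Try a few nM TMR or JF549 Halo ligand and titrate until spots are well separated. Wash three times.
5. Settle cells sparsely on clean glass for ten minutes. Add 2 to 4 mM caffeine to suppress their own cAMP signaling, and keep the stage heater off.
6. Image by TIRF at 20 to 30 ms per frame with low laser power, as these cells are light sensitive. Record 10 seconds of baseline, add cAMP to 1 µM and continue for 50 seconds. Ras activation peaks at about five seconds, so note the addition frame.
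7. Track in TrackMate and compare jump distances before, during and after the response. Aim for 10 to 15 cells per condition across three days, using a fresh well for each addition.

Your first proper experiment should be wild-type with cAMP versus buffer, plus fixed cells to define immobility. Then add G12T and S17N. Keep resting wild-type as your negative control, because S17N, though inactive, holds on to its exchange factor and could slow even more than G12T after cAMP. That may not hold for RasG, so check any slowing against a Ras-GTP pull-down before calling it activation.

Practice first on cells expressing Raf RBD-GFP. Its brief jump to the membrane confirms that development and cAMP delivery worked, which makes even unchanged RasG mobility interpretable. If it doesn't move, try fresh cAMP and another hour of development.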